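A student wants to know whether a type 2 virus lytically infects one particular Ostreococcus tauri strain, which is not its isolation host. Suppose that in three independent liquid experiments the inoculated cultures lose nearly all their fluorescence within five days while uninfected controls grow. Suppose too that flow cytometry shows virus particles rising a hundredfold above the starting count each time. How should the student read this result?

Begin with what produces each signal. Chlorophyll fluorescence tracks the algal population, so a collapse beside healthy controls means that the inoculum killed cells. The particle count equals the particles added, plus those produced, minus those lost. A count far above the input therefore requires production in the culture. Repetition shows that neither observation belongs to one odd run.

Now consider when a liquid assay misleads. Weakly susceptible O. tauri strains can show no lysis in liquid although they clear in soft agarose, for reasons that remain unknown. A host-range screen that relies on liquid negatives therefore needs plates as well. Conversely, clearing in a concentrated spot does not by itself show that the virus multiplied.

Neither difficulty enters this argument. The student is interpreting no negative and has measured multiplication directly. Reproducible collapse with clear virus production establishes lytic infection, and no plate result could undo it.

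The student should conclude that the virus lytically infects this strain, report the dose and conditions, and proceed without a second assay.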